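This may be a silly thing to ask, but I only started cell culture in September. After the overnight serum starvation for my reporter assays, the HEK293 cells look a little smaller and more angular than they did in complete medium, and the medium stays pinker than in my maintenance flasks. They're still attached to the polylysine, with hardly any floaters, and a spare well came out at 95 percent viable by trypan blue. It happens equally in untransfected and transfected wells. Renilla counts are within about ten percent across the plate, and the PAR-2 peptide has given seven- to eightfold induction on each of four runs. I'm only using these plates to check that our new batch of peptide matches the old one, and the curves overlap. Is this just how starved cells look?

Yes, that's just how serum-starved HEK293 cells look, and it's a sensible thing to ask. Serum supplies growth factors and attachment proteins that influence cell shape, so after a night without it they often look a little smaller and more angular. The medium stays pinker because the cells are growing more slowly and producing less acid, and it has also spent less time on them than the medium in your flasks.

Your viability, even Renilla counts and consistent seven- to eightfold induction all show that the cells are healthy and responding well. With overlapping curves, you can go ahead and use the new peptide batch, keeping the protocol as it is. Take a quick photo of the starved cells next time, so you have a reference for what normal looks like.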